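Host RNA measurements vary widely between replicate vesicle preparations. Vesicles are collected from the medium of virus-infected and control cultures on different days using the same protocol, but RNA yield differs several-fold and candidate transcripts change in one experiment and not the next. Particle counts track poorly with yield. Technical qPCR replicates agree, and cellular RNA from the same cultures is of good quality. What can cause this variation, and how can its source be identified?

The likeliest cause is a variable contribution from dead and dying cells. Cells contain so much more RNA than vesicles that a small change in death can swamp the signal, and infection rarely progresses identically between days. Good cellular RNA doesn't exclude this, because it comes mainly from the surviving cells. Standardise seeding density, passage, virus stock and multiplicity, harvest before visible cytopathic effect, and clear the medium at 300 g and 2,000 g before any freezing.

Next is inconsistent recovery during isolation or extraction, which qPCR replicates cannot reveal. Loose pellets and tiny RNA inputs are the usual culprits, so use a carrier and add a spike-in after the lysis reagent. Third is material that co-purifies, including serum RNA, ribonucleoproteins and virions. Particle counts also include lipoproteins, aggregates and some viruses, so poor agreement with yield is unsurprising. Use one serum lot, wash off the inoculum and process a medium-only blank. Finally, the yield itself may be unreliable, since vesicle RNA is usually below the useful range of absorbance readings. Use a sensitive fluorescent assay, and load equal fractions of each preparation rather than equal apparent mass.

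To locate the problem, split one pool of medium into three and isolate each separately, then extract each lysate in duplicate. Disagreement between duplicates implicates extraction or reverse transcription, while disagreement between isolations implicates vesicle recovery. If everything agrees, look to the cultures. Record LDH release, viable cell number and viral titre at every harvest. Meanwhile, check existing RNA on a Bioanalyzer Pico chip, where prominent 18S and 28S peaks in the high-yield samples would suggest debris.

Always process infected and control cultures together, analyse them as pairs, and normalise to several transcripts shown to be stable. If variation persists, add size exclusion and test candidates with proteinase K followed by RNase, with and without detergent. Enclosed RNA should survive unless detergent is present. Treat candidates near Ct 35 cautiously, as sampling noise alone can make them come and go.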